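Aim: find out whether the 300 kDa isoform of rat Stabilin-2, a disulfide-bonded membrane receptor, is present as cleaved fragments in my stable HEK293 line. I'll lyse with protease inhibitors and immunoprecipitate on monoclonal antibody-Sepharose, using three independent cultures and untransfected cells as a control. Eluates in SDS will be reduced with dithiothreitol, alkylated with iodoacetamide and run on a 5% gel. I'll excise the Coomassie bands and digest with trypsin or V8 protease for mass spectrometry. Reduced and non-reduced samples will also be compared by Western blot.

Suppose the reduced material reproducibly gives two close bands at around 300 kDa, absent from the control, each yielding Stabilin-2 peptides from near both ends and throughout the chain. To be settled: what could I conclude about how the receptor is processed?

Your design addresses the main way cleavage could hide, which is that disulfides might hold the pieces together. Reduction and alkylation would release those pieces, so material that still runs near 300 kDa and contains peptides from both ends and throughout behaves as one continuous chain. Complementary fragments could hardly mimic this, since each would have to be nearly full size.

I would consider whether the lower band has lost a short terminal piece. A visible shift at this size probably needs roughly 10 kDa or more, or about 90 residues. Peptides closer than that to both termini in each band would argue against trimming as the cause, provided the bands were cleanly separated. Removal of the signal peptide or a few residues remains possible.

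You could also miss fragments that lack the antibody's epitope, are shed into the medium, or run off a 5% gel. That limits the claim to the receptor you recovered, but it does not alter the identity of these two bands. Your reduced and non-reduced blots will help reveal any minor cleaved population that retains the epitope.

You could conclude that the 300 kDa receptor recovered from these cells consists of two essentially full-length forms, rather than disulfide-linked cleavage fragments. The likeliest difference is glycosylation, with a high-mannose precursor and a mature form carrying complex glycans, although the peptide data alone do not establish that. If so, Endo H should preferentially shift the precursor, and PNGase F should largely collapse the doublet.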